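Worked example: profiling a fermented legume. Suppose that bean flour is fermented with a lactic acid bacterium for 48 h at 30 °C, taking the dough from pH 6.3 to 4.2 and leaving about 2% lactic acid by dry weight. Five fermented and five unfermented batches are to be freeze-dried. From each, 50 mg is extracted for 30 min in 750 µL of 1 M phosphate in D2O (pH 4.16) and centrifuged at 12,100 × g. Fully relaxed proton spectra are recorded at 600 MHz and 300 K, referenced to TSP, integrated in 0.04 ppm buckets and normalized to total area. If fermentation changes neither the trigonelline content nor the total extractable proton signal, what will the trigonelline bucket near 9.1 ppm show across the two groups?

The first thing to check is whether the extracts end up at the same pH. Phosphate buffers poorly at pH 4.16, between its first two pKa values, with a capacity of roughly 20 to 30 mM per pH unit even at 1 M. The fermented flour brings 1 mg of lactic acid, about 15 mM in the extract, and is already near the buffer's pH. The unfermented flour will pull its extract upward, perhaps by half a unit.

Would that move trigonelline out of its bucket? Its ring nitrogen is permanently charged, and its carboxyl group, with a pKa below 3, is almost fully ionized in both extracts. The peak should therefore move by only a few thousandths of a ppm, as should the TSP reference. That is roughly a tenth of the bucket width, so a bucket centered on the peak captures it in both groups.

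With full relaxation, area tracks amount, and the normalizing total is unchanged. The trigonelline bucket will show the same normalized intensity in both groups, within ordinary batch scatter.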